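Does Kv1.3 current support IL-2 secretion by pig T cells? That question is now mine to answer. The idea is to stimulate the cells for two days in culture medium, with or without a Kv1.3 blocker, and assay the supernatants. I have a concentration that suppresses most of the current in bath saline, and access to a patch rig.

Unchanged IL-2 would mean little if the channel were still conducting, and my concentration is only validated in saline. WAY 123,398, at its saline dose, loses much of its hERG1 block within 15 minutes in warm Opti-MEM, even without serum. The reason is unknown, as is whether my blocker, channel and medium share the problem. I'll have to measure that.

I'll make up my concentration and a higher one three ways: fresh in saline, warmed in medium at 37°C for 15 minutes, and left with T cells for both days. Each goes onto voltage-clamped cells expressing Kv1.3. Drug-free medium will give me a baseline, so I don't credit the drug with something the medium does.

If percentage block holds, my concentration stays. If it drops, I'll titrate up to one that blocks after incubation and ask whether IL-2 tracks block. That also calls for a second blocker, cell counts, another secreted product, and top-dose testing of cells with related channels but no Kv1.3.

I'll do the recordings first and choose the culture dose from them.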